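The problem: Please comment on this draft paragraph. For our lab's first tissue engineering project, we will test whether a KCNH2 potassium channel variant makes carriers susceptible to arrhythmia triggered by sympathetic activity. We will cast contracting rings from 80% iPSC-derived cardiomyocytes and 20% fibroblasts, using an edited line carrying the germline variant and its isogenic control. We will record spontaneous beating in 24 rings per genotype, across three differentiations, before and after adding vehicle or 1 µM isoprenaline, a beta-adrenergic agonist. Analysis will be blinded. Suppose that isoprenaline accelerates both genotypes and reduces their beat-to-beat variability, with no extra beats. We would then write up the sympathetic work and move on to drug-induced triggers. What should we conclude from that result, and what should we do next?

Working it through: Faster, steadier beating in both genotypes would look like a clean negative, so I want to work out what it would actually exclude.

Could the drug have failed, or the cells be too immature to respond? The acceleration answers that, and 1 µM is a strong dose. Genetic background, batch effects and observer bias are reasonably handled by the isogenic control, three differentiations and blinding. Beating records could miss prolonged repolarisation, which restricts the conclusion to overt rhythm, but would not make that observation wrong.

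Does isoprenaline stand in for sympathetic activity in a carrier, though? It gives both genotypes the same uniform beta-adrenergic input, which assumes that the variant changes only how the muscle responds. Yet the variant is germline, so a carrier's nerves have it too. From channel physiology, I know that KCNH2 is not confined to the heart, and that channels of its family restrain firing in neurons and adrenal chromaffin cells. The variant might therefore make sympathetic neurons fire more and release more noradrenaline and cotransmitters. Nerves also deliver these locally, creating uneven electrical recovery that a bath application may never produce.

Rings of cardiomyocytes and fibroblasts contain none of that machinery. They could give exactly the proposed result even if carriers were highly susceptible, and more rings would not help. I am unsure whether this particular variant alters neurons, but quite sure this experiment cannot rule it out.

I would run the study as planned and word the conclusion this way: “Under uniform beta-adrenergic stimulation, spontaneously beating, non-innervated variant rings showed no detectable rhythm disturbance.” The sympathetic question would stay open.

Before moving to drug triggers, I would derive sympathetic neurons from both existing lines, with a collaborator since the lab is new to this, and pair each neuronal genotype with each ring genotype. I would then stimulate the neurons, using a rise in beating rate to confirm functional coupling. Arrhythmia that follows the variant neurons, or requires the variant in both partners, would reveal the susceptibility that isoprenaline missed.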